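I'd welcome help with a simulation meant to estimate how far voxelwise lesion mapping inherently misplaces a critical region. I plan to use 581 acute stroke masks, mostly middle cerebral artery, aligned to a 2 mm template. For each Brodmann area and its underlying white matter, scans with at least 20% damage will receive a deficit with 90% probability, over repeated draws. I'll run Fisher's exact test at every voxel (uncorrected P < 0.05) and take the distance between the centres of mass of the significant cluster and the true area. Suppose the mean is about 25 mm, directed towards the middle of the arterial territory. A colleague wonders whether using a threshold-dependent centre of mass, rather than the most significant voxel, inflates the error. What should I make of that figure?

The obvious reading is that lesion mapping inherently drags critical regions about 25 mm towards the arterial territory's centre. Some pull is expected, because voxels sharing a blood supply are damaged together.

Your colleague's concern matters here, though. With 581 scans, a strong simulated effect and uncorrected P < 0.05, even voxels only loosely associated with the target will pass. The cluster can cover much of the middle cerebral territory, and its centre of mass counts marginal voxels as heavily as the strongest ones. It will then sit near the territory's middle almost wherever the target lies, even if the peak is inside the correct area. Repeated draws simply reproduce that bias.

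So 25 mm describes this lenient threshold and summary measure, and probably overstates the method's inherent error. Rerun with family-wise error correction and progressively stricter thresholds, and report the peak's displacement and how often it falls inside the true area. Only displacement that survives those changes deserves to be called inherent.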